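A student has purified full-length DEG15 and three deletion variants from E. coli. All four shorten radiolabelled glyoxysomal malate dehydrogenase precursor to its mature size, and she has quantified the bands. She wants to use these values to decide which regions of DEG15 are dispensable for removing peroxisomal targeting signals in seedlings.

Start with what produces the band. After background subtraction, mature product M = S + G, where S comes from specific processing and G from general proteolysis at the same junction.

For malate dehydrogenase, G can account for all of M, because even unrelated proteases cut this junction correctly. A strong band is therefore compatible with S = 0. Inactivating DEG15 removes both terms, so that control cannot separate them.

It follows that she needs substrates with little expected G, namely thiolase and glyoxysomal citrate synthase precursors. She should incubate each with fresh enzyme and require discrete mature products from both, absent with buffer or inactive enzyme. Support for this assay is limited, so plant-derived dimer is a valuable positive control.

Even full-length bacterial DEG15 may fail despite calcium and calmodulin, leaving no S against which to compare deletions. She should then express each construct, with its targeting signal intact, in deg15 knockout plants and immunoblot for thiolase and malate dehydrogenase maturation, which requires DEG15 there. Restored processing marks a region as dispensable. Failure is informative only if the variant protein accumulates.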